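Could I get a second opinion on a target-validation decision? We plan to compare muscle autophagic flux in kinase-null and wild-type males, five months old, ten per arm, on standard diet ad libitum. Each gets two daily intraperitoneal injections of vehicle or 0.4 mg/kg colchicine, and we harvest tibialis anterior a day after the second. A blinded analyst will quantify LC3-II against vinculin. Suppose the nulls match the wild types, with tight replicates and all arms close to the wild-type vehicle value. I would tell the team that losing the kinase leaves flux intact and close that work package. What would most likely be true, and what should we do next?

Flux in this design is inferred from the extra LC3-II that accumulates when colchicine impedes autophagosome clearance. The comparison that matters is therefore the colchicine-induced rise in each genotype. Blinding makes analyst bias unlikely, matched age and sex remove obvious confounders, and ten animals per arm with tight replicates make it unlikely that noise hid a large effect.

However, all arms sit near the wild-type vehicle value, including the wild types given colchicine. The assay has then detected no flux even in normal muscle, which certainly carries out basal autophagy. A null with severely reduced flux could give the same flat result, so agreement between genotypes says little about the kinase.

The dose and schedule are conventional, but nothing planned independently confirms that they block clearance in these mice. Freely fed animals may also have too little turnover in tibialis anterior for a partial block to produce a visible rise. A saturated or poorly resolved blot could flatten the values as well. Tight replicates and even vinculin bands exclude none of these explanations.

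Most likely, the protocol had no usable measurement window, through weak blockade, low fed-state flux or both. The cause is uncertain, but it is clear that such data would support only similar steady-state LC3-II, leaving the effect on flux unresolved.

Keep the work package open. Run a small wild-type pilot with vehicle or fresh colchicine under fed and fasted conditions, and require a clear LC3-II rise within the blot's linear range. Then repeat the genotype comparison under a condition that works, judging the genotype by colchicine interaction and its confidence interval. If only fasting opens a window, the conclusion will apply to fasting-induced flux.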